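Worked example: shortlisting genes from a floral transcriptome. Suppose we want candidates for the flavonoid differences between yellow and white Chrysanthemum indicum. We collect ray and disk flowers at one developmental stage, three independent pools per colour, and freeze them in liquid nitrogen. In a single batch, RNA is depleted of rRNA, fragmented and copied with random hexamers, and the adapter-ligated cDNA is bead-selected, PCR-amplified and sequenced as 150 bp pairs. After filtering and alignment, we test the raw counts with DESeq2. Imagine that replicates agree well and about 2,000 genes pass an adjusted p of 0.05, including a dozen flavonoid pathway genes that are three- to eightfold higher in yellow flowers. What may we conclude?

Let's start with whether the counts could differ when the RNA doesn't. Hexamer priming, bead selection and PCR all favour some fragments over others. But we compare each gene with itself across libraries made in one batch, so those preferences largely cancel, and DESeq2 handles differences in library size. To create our result, a bias would have to track colour across independent pools and reach three- to eightfold in a dozen related genes. That is far beyond what we would expect from shared preparation.

We should also consider alignment, because chrysanthemum is heterozygous and rich in similar gene copies. If the white plants matched our reference less well, they could lose reads. Yet we would need to lose roughly two-thirds to seven-eighths of them at each gene. With 150 bp pairs within one species, that might affect an odd locus, but hardly a coordinated pathway.

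So we may conclude that these flavonoid genes are more highly expressed in the sampled yellow flowers at this stage, and that they make a sound shortlist for the flavonoid differences. We have an association, so showing that they cause those differences, or the yellow colour itself, to which carotenoids also contribute, would take metabolite measurements and functional tests.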